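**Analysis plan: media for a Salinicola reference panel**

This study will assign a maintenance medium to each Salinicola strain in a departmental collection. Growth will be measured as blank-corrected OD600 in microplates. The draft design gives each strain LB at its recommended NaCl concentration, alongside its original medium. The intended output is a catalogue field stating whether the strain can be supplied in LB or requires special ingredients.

No strain will be classified as needing special ingredients from one salt level. In the related genus Halomonas, about a fifth of strains fail in LB at recommended NaCl, predominantly those listed at up to 5%, and 8% NaCl alone restores growth in about three quarters of those low-salt cases. We will check for this in Salinicola without assuming the same proportions.

The primary comparison will therefore be growth at recommended versus 8% total NaCl, with 2% as the fallback for poor growers. All LB will contain 10 g tryptone and 5 g yeast extract per litre, and premixed salt will count towards the total.

Precultures will use the test medium. A positive call will require renewed growth after same-medium subculture from OD600 0.05. A negative call will require 14 days from frozen stock and a growing original-medium control.

Strains negative throughout will keep their original medium, with no requirement named until adding that component restores growth. Every strain with confirmed growth will be catalogued as LB-compatible, together with its working NaCl concentration.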